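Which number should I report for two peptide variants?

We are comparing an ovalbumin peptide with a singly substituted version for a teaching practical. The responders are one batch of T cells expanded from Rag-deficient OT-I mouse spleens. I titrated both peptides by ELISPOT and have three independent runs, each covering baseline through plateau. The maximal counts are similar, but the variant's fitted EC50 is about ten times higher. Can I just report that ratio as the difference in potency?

Yes, the EC50 ratio suits this experiment. You would need more if the responders were polyclonal, because rare, very sensitive clones can keep responding far below the midpoint without shifting it much. In that setting, people dilute several logs further and compare the last dose above background.

Your cells come from Rag-deficient OT-I mice, however. They express one transgenic receptor and cannot rearrange others, so there is no hidden subset of clones with different receptors. The midpoint represents the population you care about, and you have already covered the full range of its response.

Fit a sigmoid against log concentration for each peptide in each run, and look over the residuals as you normally would. Within each run, calculate d = log10(variant EC50) − log10(original EC50). Average the three values and report 10 raised to that average as the fold difference. For a 95% confidence interval, take the mean plus or minus 4.30 standard errors and back-transform both limits.

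Show the curves alongside the ratio, and say that these cells need about tenfold more variant peptide for a half-maximal response.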